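When mapping phage genome ends from sequencing reads, it is usual to accept a read-edge peak as the exact terminus when it is dominant, agrees with the coverage step and recurs across isolates. That inference is unsafe. In Ion Torrent libraries of Bacillus phages with long direct terminal repeats, such a peak can lie about 75 bp inside the true end, even when the other end is accurate. The repeat is real, but its calculated length is too short.

Use the reads to locate candidates, then correct the shortfall by run-off Sanger sequencing, which places each end at base resolution.

1. Confirm that reads bridge the contig ends, and find the region of roughly double coverage where the two repeat copies have collapsed in assembly.
2. Match its boundaries to the strongest 5′ and 3′ read-edge positions.
3. Design an outward-facing primer inside the repeat for each end, starting 150–250 bp from the candidate.
4. Sanger-sequence directly from virion DNA.
5. Find where the signal roughly halves and Taq adds an untemplated A as it runs off the template. Call the last base before that A as the terminus.
6. Recalculate the repeat length from both confirmed ends.

Check that each trace shows the signal drop and extra A. Where neither appears, walk further with another primer or report the end as unresolved.

The cause of the offset is unknown. Loss of terminal DNA from the library is one possibility, and a nick or fragmentation hotspot inside the end is another. Run-off sequencing bypasses the library and should work in either case.

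The offset occurs at one end in two distant groups of Bacillus phages prepared with Ion Xpress Plus and sequenced on the PGM. Some other phages give accurate predictions from 454 or non-transposase MiSeq libraries, but because both phage and platform differ, this does not establish a platform effect. Other Ion Torrent preparations, short repeats and phages of other hosts are untested for this offset, so assume neither exact ends nor a fixed correction.

While confirmation is pending, a reasonable first approach for Ion Torrent data is to report the repeat length as a likely minimum, noting that either end could lie roughly 75 bp further out. By default, treat read-derived termini as approximate, and sequence off both ends before reporting exact coordinates or a repeat length.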